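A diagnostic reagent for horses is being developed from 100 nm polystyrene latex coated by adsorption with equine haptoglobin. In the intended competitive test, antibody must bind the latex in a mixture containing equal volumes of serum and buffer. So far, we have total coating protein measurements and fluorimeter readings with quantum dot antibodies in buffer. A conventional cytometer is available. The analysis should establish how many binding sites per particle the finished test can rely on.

The primary outcome will be accessible sites in haptoglobin-depleted 50% horse serum. Neither total protein nor buffer staining supplies this number. Even depleted serum can cut fluorescence to around 5–20% of its buffer value, and calibrated counts to 5–10%, without removing the coating. Reversible masking by loosely held proteins is the probable explanation.

**Preparation.** Residual soluble haptoglobin will be quantified, because competition would imitate masking in every control below. Work will proceed once a signal twenty times weaker than the buffer reading is resolvable.

**Acquisition.** Latex this small is not reliably detected singly, so each event will deliberately contain many particles. Concentration will begin at 10¹²/mL and rise until side scatter is distinct from the blank. Thresholds will come from medium containing probe alone. All tubes will share one particle concentration, flow rate and detector configuration.

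**Binding curves.** Separate probe series in buffer and depleted serum will be agitated for one hour at 37 °C and measured with no wash. Mean fluorescence minus background will be modelled as F = Fmax·cʰ/(Kʰ + cʰ). Here c denotes probe concentration, K the concentration giving half saturation and h the Hill slope. The fitted plateaus, Fmax, will be compared.

**Calibration.** Washed, labelled latex will link cytometer intensity to fluorimetry against dots from the same batch. With roughly one antibody on each dot, bound dots per particle at saturation give the approximate site count.

**Attribution.** One aliquot will meet serum before being washed and labelled in buffer, which tests retention. Poor recovery will prompt a gel for exchanged or additional protein. Another will be labelled and washed before meeting serum, which tests detection artefacts. Buffer-level readings from both will indicate that serum hinders binding.

**Limits.** Results will be semi-quantitative population averages. The anticipated loss comes from sparse evidence, so the reagent specification will use our measured serum value.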